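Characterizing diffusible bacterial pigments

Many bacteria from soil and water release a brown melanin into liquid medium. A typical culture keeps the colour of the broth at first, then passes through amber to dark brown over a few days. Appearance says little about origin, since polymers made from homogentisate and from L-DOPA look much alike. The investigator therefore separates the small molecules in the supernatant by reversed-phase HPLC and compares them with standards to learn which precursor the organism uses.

The result depends above all on when the sample is drawn. Pigment accumulates, whereas free homogentisate may be present only briefly, around the start of browning. Half a day earlier there may be very little, and half a day later most may have disappeared. A dark culture, or even one that is still darkening, can thus give a false negative.

First establish the onset of colour, by eye or from the absorbance of filtered supernatant at 400 nm. If only one analysis is possible, sample at that onset without delay. Otherwise, bracket it at intervals of 12 h or less. Acidify each cell-free supernatant with one tenth of its volume of glacial acetic acid, clarify it and freeze it. Monitor homogentisate at 290 nm and L-DOPA at 260–280 nm, and verify peaks by spiking.

Finding L-DOPA alone does not establish DOPA-melanin, because it also occurs in cultures that make no pigment. The timing described here has been little examined outside *Aeromonas*, so a new organism or medium calls for its own time course.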